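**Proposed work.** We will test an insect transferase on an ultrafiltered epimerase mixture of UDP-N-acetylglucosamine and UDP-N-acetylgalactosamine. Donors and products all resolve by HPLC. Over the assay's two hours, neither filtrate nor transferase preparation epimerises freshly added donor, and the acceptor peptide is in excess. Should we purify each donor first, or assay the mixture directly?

**Reviewer's comment.** Overlapping peaks would be the usual objection, but these resolve.

The subtler issue is reliance on an activity being gone, since remnants can be potent. Light-gated RNA editors, for example, edit in the dark because their overexpressed enzyme never really stops. Epimerase that survives filtration could likewise funnel both donors into one reaction and make a selective transferase look broad.

That takes interconversion during the assay, and fresh donor stays unchanged for its whole duration. Purification would add nothing to this question. Assay the mixture directly, beside the normal control without transferase. With epimerase activity shown to be absent, count each donor as accepted if its loss is matched by its product.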